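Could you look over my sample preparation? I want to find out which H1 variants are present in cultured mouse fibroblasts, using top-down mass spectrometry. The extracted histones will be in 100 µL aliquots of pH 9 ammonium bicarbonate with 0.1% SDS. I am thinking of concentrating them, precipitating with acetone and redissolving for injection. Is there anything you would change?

I would test that precipitation first. On sparse, purely qualitative evidence, acetone makes calf thymus H1 undetectable from such a buffer and introduces +98 Da satellites. For histones from cultured cells, the question is open.

Treat one aliquot with acetone and a matching one with trichloroacetic acid (TCA). For the latter, drip in 33 µL of 100% (w/v) TCA, chill on ice for 30 minutes and centrifuge for 10 minutes at 10,000 g. Wash twice with 500 µL of ice-cold acetone (5 minutes, 16,000 g), keeping all spins at 4°C, then air-dry. Put input, pellets and supernatants on a gel, and measure both pellets' intact masses. TCA retains H1, though its bias toward H1 distorts histone ratios.

Why would acetone do this? Nobody is certain. The satellites are probably chemical modification at basic pH, but could be noncovalent sulfate or phosphate. H1 might stay dissolved, resist redissolving or vanish during concentration.

If both aliquots have problems, investigate their shared handling. Otherwise, go with TCA unless the acetone aliquot shows H1 and no satellites.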